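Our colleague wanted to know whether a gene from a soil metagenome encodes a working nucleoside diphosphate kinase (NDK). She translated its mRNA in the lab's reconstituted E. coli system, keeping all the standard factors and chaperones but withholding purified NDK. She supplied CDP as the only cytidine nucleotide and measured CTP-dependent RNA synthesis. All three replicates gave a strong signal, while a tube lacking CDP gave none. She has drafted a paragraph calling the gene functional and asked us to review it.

Proteins and ribosomes isolated from E. coli can bring along enough host NDK to produce this signal unaided. Her control shows that CDP is required, but it does not identify whose enzyme converted it. The conclusion should wait.

She should rebuild the mixture without trigger factor. Repurifying that chaperone is a poor first investment, because high NDK activity can persist in it after treatment that works for other proteins, and translation proceeds in its absence. Should her protein need it for folding, only a demonstrably clean batch will do.

The other tagged components need two rounds of stringent affinity chromatography. The ribosomes need two washes with 0.33 M KCl and 1% Triton X-100 in magnesium-containing buffer, followed by exchange into low salt. She should anticipate lower expression and retain some present mixture to check that her mRNA translates.

These precautions derive from a single laboratory's stocks, so she must check her own. A convincing result would be little signal without the candidate mRNA and a clear increase with it, with a known NDK mRNA as the positive control.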